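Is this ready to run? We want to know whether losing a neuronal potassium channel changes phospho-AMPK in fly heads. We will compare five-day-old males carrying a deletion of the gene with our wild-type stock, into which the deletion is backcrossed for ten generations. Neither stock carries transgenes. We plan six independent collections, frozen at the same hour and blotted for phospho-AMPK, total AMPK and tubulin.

Best answer: Most people would query genetic background, but your backcrossing deals with that reasonably well.

What caught my eye was the comparison of manipulated animals with untouched ones. That misleads when the tool imposes a load of its own, because the load's effects get assigned to the target. With neuronal RNAi, even a hairpin matching no fly gene can double or triple head phospho-AMPK, possibly by engaging the silencing machinery. Such experiments need driven non-targeting hairpins, since driver-only flies, undriven flies and a second hairpin cannot exclude the effect.

That problem requires an expressed hairpin, however, and your flies have no transgene to make one. Your wild type is therefore the right reference. Go ahead with the six collections, put both genotypes on each gel, and report the mutant-to-wild-type ratio with its confidence interval.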